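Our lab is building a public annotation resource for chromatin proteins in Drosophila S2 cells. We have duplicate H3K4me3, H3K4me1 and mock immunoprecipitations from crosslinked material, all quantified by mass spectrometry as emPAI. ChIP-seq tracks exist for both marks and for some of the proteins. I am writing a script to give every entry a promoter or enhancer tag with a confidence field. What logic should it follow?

Give the script an explicit Polycomb lookup table that overrides numerical confidence. Include E(z), Su(z)12, Esc, Pc, Ph, Psc, Sce and the remaining PRC2 and PRC1 components, along with accessory subunits such as Pcl and Jarid2.

The override matters because an antibody collects a protein from anywhere that its chromatin carries the mark. A protein blanketing the surroundings of a silent promoter can meet equally sparse H3K4me3 and H3K4me1, whatever label its peak has. Comparing the two then yields a virtual draw, and PRC2 tends to be misfiled under enhancers.

Have the script average duplicates, drop entries below five times mock, and store H3K4me3/H3K4me1. It should suggest "promoter" above one and "enhancer" below one. Every lookup match gets "unreliable", and any enhancer tag among them also gets "possibly around repressed promoters". Other near draws get "ambiguous", since they need not bind both elements.

Support comes from mouse embryonic stem cells, and flies may differ. Correlate your binned protein tracks with both marks, view complete domains with several kilobases of flank, and set the ambiguous range from the mistaken calls. Publish accuracy for each tag with and without Polycomb.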